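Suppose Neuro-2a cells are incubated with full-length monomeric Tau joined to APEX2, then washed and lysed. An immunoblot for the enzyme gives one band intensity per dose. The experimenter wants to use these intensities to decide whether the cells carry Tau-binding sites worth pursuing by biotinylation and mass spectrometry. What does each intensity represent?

For a simple binding site at concentration c, the signal is approximately

S(c) = B(c) + a × R × c/(K + c).

Here B is background, R is the signal with all sites filled, and K is the dissociation constant. The factor a is an idealized switch, equal to one if the fusion can bind and zero if it cannot.

Free APEX2 at equal molarity estimates B, so net binding = fusion signal − free enzyme signal. This difference vanishes if either R or a is zero. One flat curve therefore cannot distinguish absent sites from a disabled probe, whatever the dose.

Intact heparin-binding repeats do not guarantee a = 1. N-terminal APEX2 can switch binding off, presumably by masking a nearby binding region, which makes the C-terminus the default. That knowledge comes from one tag and cell line and needs checking locally.

Because both orientations encounter the same R, comparing them exposes differences in a. Titrate both and free APEX2 around 200 nM, serum-free, for 30 minutes at 4 °C. Wash cold, blot beside inputs, and adopt the fusion whose net binding rises. If neither does, untagged Tau tests whether sites exist.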